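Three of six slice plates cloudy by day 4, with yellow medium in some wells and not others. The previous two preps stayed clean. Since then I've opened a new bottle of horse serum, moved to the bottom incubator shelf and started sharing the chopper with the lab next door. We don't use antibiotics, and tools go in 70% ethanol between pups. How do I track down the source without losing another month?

My first bet is the shared chopper, followed by the serum and then the incubator. You can test all three within a week without using pups.

Look at the cloudy medium at 400x today. Tiny rods or cocci with yellowing suggest bacteria, while budding ovals mean yeast. Save a sample for plating, discard the affected plates and quarantine the rest. Scattered wells favour tools or handling, since bad serum would usually affect every well, although a light inoculum can be patchy.

Before cleaning, swab the chopper stage, blade holder, tools, shelf and water pan onto blood agar or tryptic soy agar. Also set up triplicates of medium with the new serum, medium with a different bottle, and known clean medium exposed to a mock chop or your usual tools. Keep these in another incubator, with clean plates on both the bottom and your old shelf. Add a few millilitres of the new serum to broth for extra sensitivity. Most culprits show within three days, but keep everything for seven. Growth only after the mock chop implicates the chopper, only with new serum implicates the bottle, and only on the bottom shelf implicates the location.

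Meanwhile, fix all three. Autoclave the chopper's removable parts where permitted, disinfect the rest, and use a sterile blade and cutting disc each prep. Make fresh medium with different serum and filter it at 0.22 microns. Clean the water pan, refill it with sterile water and move back up, away from splashes. Ethanol dips don't kill spores, so start with autoclaved tools, use a bead steriliser between pups, and keep separate instruments for skin and brain.

Run your next prep small, changing pipette tips between wells and including a medium-only well on each plate. If only wells with slices turn, look again at dissection and chopping. Penicillin and streptomycin for the first few days can protect an essential prep, but they can mask the source and won't stop yeast.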